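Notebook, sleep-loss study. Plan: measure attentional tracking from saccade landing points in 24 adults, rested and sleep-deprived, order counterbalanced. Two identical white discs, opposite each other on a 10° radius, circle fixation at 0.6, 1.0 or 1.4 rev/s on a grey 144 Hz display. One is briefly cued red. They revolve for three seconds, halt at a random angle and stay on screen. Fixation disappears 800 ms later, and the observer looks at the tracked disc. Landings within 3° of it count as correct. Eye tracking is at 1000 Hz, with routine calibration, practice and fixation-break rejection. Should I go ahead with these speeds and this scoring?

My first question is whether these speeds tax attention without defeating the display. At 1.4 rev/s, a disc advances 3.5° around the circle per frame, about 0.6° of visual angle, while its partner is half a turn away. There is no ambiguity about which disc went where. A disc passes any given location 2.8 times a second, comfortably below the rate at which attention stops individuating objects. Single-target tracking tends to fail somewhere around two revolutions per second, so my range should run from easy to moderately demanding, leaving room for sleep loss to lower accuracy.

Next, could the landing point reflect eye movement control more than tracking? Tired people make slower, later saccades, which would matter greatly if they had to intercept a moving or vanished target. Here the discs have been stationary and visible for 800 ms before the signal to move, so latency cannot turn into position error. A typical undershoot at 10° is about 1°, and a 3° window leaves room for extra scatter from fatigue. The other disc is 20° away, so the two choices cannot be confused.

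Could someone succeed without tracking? That depends on how the stopping angle is randomised. Exactly three seconds gives 1.8, 3.0 or 4.2 revolutions, so randomising only the start would always leave the target as the disc nearer to where the cue appeared. Letting the discs run on for a random fraction of a revolution removes that shortcut at no real cost. A lost target then leaves a 50% guess in either session, and following the disc by eye is caught by fixation-break rejection.

The speeds would need rethinking if observers had to look at a disc that was still revolving. Mine travel at about 38 to 88° per second, and I couldn't assume that the eyes would land accurately on such a target just because attention can follow it. I would then have to set the ceiling by saccade accuracy. With the discs halted and visible for 800 ms, speed governs the difficulty of tracking, and the eye movement is an ordinary one to a still object.

I'll go ahead with all three speeds and the 3° criterion, making sure that the stopping angle is drawn independently of the cue position.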